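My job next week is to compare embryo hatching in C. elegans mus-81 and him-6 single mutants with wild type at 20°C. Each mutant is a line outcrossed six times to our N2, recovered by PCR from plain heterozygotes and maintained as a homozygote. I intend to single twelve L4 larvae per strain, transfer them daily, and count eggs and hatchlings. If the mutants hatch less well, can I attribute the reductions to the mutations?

These gene names remind me that mus-81; him-6 doubles leave no viable progeny when their parents carry nT1, but some when their parents carry hT2. I would therefore want a second derivation before believing a zero from one balanced stock. Here, though, I have outcrossed single mutants that were built and kept without balancers, so no balanced parent enters the comparison. There is nothing to rebuild. I will score whole broods side by side, divide hatchlings by eggs laid for each mother, and attribute clear reductions relative to N2 to the mutations.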